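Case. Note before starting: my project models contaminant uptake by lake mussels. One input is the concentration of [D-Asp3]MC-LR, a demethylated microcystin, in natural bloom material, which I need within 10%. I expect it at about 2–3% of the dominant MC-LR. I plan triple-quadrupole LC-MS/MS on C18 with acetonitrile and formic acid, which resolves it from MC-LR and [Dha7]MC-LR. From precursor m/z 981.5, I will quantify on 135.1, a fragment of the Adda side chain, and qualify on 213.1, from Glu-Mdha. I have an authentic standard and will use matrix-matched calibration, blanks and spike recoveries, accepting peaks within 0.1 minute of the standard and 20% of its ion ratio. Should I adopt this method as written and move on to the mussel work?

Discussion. Extraction of a bloom recovers the target together with a family of related microcystins, many of them minor and lacking standards. At 2–3% of MC-LR, the target is itself at the level of those by-products. A co-eluting relative at only 0.3% of MC-LR could consume the entire error allowance.

On the column, MC-LR and [Dha7]MC-LR are separated from the target, which removes the obvious suppression and isomer problems. Remaining matrix suppression and extraction losses are addressed by the calibration and spikes. The first quadrupole then passes everything at 981.5, including any microcystin that is one methylene lighter than MC-LR, wherever that difference lies.

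In the collision cell, a variant demethylated at the Adda methoxy group would give mainly 121 instead of 135, so it can be set aside. However, neither chosen fragment contains residue 3, the position that defines the analyte. An isomer with glycine replacing alanine, or valine replacing leucine, keeps both Adda and Glu-Mdha. So, in mass terms, does [D-Asp3,Dhb7]MC-LR, because Dhb and Mdha are isomeric. Such variants are known from general microcystin chemistry, although their presence and retention in this sample are unknown.

Any that co-eluted would add to both channels in roughly the expected proportion and could pass the retention and ratio criteria. Blanks would be clean, and spike recovery would be good, because the extra signal is subtracted with the unspiked sample. Accurate precursor mass would not help either. The result would be a precise overestimate carried into the uptake model. This is a credible risk, not a demonstrated interference, and the method as written cannot exclude it.

Adoption should wait for one comparison on representative bloom extract. Run it and the standard through a separation of different selectivity, such as a shallow methanol gradient on a phenyl phase, adding a transition that contains residue 3, such as Asp-Arg near m/z 272. If the peak stays single and the concentrations agree well within 10%, proceed with the original method. If it splits or falls, quantify with the separation that resolves the interference.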